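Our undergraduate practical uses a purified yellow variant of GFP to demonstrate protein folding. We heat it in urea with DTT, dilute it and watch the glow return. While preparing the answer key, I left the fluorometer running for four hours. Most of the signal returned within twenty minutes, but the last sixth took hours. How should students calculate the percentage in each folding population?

That last sixth resembles chromophore maturation, which can appear even without deliberate reduction. Counting it as folding would understate both real populations. Fit three rising exponentials with free rates. Then denature the same variant with 5 mM dithionite, dilute into aerated buffer lacking dithionite, and fit one exponential. If this reoxidation rate matches your slowest rate, exclude that phase's amplitude, A3, and use 100·A1/(A1 + A2) and 100·A2/(A1 + A2). Otherwise, investigate aggregation or trapped intermediates. A match is indirect evidence, so check that removing oxygen suppresses the tail.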